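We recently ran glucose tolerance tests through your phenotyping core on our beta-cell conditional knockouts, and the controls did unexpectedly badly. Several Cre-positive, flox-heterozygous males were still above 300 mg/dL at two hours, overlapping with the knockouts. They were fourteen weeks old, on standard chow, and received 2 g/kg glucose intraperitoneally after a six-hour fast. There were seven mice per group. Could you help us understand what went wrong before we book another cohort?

My first suspicion is the Cre line. Your protocol is standard, and healthy chow-fed males would usually be back near or below 200 mg/dL by two hours. Some beta-cell drivers, particularly RIP-Cre, impair insulin secretion and glucose tolerance on their own, and several carry a growth hormone minigene that alters islet function. If that's the cause, you'll need Cre-only controls or a switch to the Ins1-Cre knock-in.

The next possibility is a real heterozygous phenotype, since your controls have already lost one copy in their beta cells. Germline recombination can also leave an unnoticed null allele, so regenotype the high animals, including a PCR for the deleted allele on ear DNA. After that come background and test conditions. C57BL/6J males are relatively glucose intolerant, so mixed substrains add scatter, while fighting or handling stress can keep glucose high.

Before booking, compare the individual curves with cage, litter, weight and testing order, and ask us to check the run's dosing and meter records. With 20% glucose, the volume should have been 10 µL/g. Clustering by cage or test day suggests stress or procedure, while clustering by litter suggests background, though brothers often share a cage. If you still have the mice, the quickest check is to retest both groups after one to two weeks' rest. The same animals running high again would point to the mice rather than the day.

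The deciding experiment compares Cre-negative floxed mice, Cre-only mice, Cre-positive heterozygotes and knockouts, using littermates where possible. Poor tolerance in Cre-only mice implicates the driver, whereas normal Cre-only mice with impaired heterozygotes indicate gene dosage. Age-matched males from your Cre colony, with their Cre-negative brothers, would make a cheap pilot.

For the full cohort, plan on 10 to 12 per genotype, accustomed to handling and tested in random order. Add insulin samples at 0 and 15 minutes, which may separate groups whose glucose curves overlap. The present overlap doesn't rule out a knockout phenotype.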